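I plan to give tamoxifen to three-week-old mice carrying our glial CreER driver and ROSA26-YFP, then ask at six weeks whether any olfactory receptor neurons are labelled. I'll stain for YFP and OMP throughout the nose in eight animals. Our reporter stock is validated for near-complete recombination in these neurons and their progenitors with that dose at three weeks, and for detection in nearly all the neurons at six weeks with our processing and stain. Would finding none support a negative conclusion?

Yes, provided you sample well. A blank misleads when a reporter cannot recombine or be seen in the cells of interest. In four-week-old P0-Cre mice, for example, native CAG-CAT-EGFP overlooks receptor neurons that amplified ROSA26-lacZ staining finds. The cause is undecided and labs' results differ, so an exclusion normally needs an added, antibody-detected ROSA26 reporter and a check on local material.

Your validation already answers that concern. It covers recombination when your Cre acts, as well as detection in the right cells at the scoring age. An early ubiquitous Cre control alone would have left the first point open. Your reporter is also already targeted to ROSA26.

Use the validated protocol unchanged. Set thresholds against Cre-negative sections, include vehicle-treated animals to assess leak, and check that the expected glia are labelled in each induced mouse. Count OMP-positive cell bodies across the septum and turbinates, from front to back.

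If none carries YFP, state how many you examined and report no detectable neuronal contribution over that interval. Go ahead with your single reporter.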